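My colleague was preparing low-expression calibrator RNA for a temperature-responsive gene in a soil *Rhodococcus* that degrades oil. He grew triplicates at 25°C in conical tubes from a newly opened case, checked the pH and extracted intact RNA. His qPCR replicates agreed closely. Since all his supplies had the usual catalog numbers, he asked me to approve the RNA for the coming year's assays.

Grow the calibrator in glass first, from the starter onward. That was my main request, because plastic can switch on a gene that low temperature should suppress. For vapA in the related *R. equi*, the increase can be well over tenfold. His gene may be unaffected, but close replicates cannot show that, since every tube could share the bias. Nor does a familiar catalog number help when production lots behave differently. I would approve plastic only after several tubes from that lot, filled and shaken identically, matched glass at 25°C within replicate variation.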